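At pH 8, plasmid DNA and the lipid particles that carry it move at nearly the same speed in an electric field. A capillary method can therefore show a single peak, and you might declare all the DNA packaged when some is free.

Or take ribosomes on a sucrose gradient. Messages carrying an extra small subunit are scored as leftovers of splitting by the protein ZNF598. Yet they appear without it, possibly because stalled initiation complexes sediment there too. Either way, one coordinate cannot establish identity.

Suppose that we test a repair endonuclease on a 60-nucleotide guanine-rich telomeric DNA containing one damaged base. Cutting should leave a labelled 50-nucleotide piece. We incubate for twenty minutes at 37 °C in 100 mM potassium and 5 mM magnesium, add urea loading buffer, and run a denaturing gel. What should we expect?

We too are naming a species by its speed, so any fellow traveller joins the count. Our version of the initiation complex would be intact, folded DNA. I'd suspect excess apparent cutting, perhaps even without enzyme.

Why? In selections for self-cleaving DNA, carried-over salt lets guanine-rich strands fold within minutes of cooling and run as product despite urea, so non-catalysts can win. Whether our strand lands at 50 needs testing.

Chelate with 10 mM EDTA, ethanol-precipitate, wash with 70% ethanol, and dissolve in urea–EDTA without added salt. Heat five minutes at 90 °C and load immediately. Compare both workups without enzyme: a band caused by folding should vanish with the new one.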